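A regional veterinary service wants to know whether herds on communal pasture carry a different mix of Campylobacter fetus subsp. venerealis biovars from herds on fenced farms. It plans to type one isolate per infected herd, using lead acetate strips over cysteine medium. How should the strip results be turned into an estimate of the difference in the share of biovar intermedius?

Reread all 72-hour negatives at five days before calculating either share. The reason follows from how a white strip arises: biovar venerealis gives one, but so does an intermedius isolate that has not yet reacted.

Let p be the true intermedius share and m the fraction of intermedius missed. The expected positive share is p(1 − m). If m is equal in both groups, the observed difference is (p₁ − p₂)(1 − m), which understates the real one. If m differs, a false difference can appear. Sampling more herds fixes neither problem.

Most missed isolates blacken by day five, making m much smaller. To classify the remainder, use L-cysteine transporter PCR, reading 310 bp as venerealis and 714 bp as favouring intermedius.

This reasoning requires all N isolates to be subsp. venerealis, so confirm nahE and ISCfe1, preferably with ISC2 primers. It also requires blank, venerealis and H2S-producing intermedius controls that behave for five days.

With B strips black by day five and G negatives giving 714 bp, report both counts and compare the grazing groups using (B + G)/N.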